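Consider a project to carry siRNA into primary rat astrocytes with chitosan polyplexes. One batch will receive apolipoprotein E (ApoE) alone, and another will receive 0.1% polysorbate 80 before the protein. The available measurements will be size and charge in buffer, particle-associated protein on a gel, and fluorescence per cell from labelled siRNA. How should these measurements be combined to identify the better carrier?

Begin with what produces each signal. A gel band comes from protein recovered with the particles. Size and charge come from particles suspended in buffer. Neither measurement involves a cell, so either can rank carriers only if it tracks uptake.

For some polyplexes, that link fails. With branched PEI or hydrophobic nylon-3 in serum-free glioma cultures, the polysorbate precoat gives more ApoE on the gel while cutting uptake to the level of free siRNA. The PEI particles even retain nearly normal size and charge. Whether chitosan and astrocytes behave this way needs checking, so the ranking must come from your cells.

First, establish the two references. Free siRNA shows the signal without a carrier, and uncoated polyplexes show what a coating must beat.

Second, separate the additives. Polysorbate blocks PEI uptake even without protein, so prepare polyplexes with ApoE alone, surfactant alone and both.

Third, make direct coating your starting candidate. Allow polymer and siRNA 30 minutes in 10 mM HEPES, pH 7.2, then incubate with ApoE at 12.5 µg/mL for an hour at room temperature. This works at amine-to-phosphate ratios of 7 for 25 kDa PEI and 5 for nylon-3. Chitosan will need its own validated complexing conditions.

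Fourth, hold the dose constant, because fluorescence depends on how much label is offered. The reference exposure is 50 pmol of siRNA per well in a 24-well plate, for 24 hours without serum.

Fifth, quench with trypan blue, because a cytometer also collects light from particles stuck outside the cell.

Finally, measure target mRNA against scrambled siRNA, because entry does not guarantee silencing.

Reject the surfactant if it moves uptake toward the free-siRNA reference, whatever the gel shows. Adopt ApoE only if it outperforms uncoated chitosan.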